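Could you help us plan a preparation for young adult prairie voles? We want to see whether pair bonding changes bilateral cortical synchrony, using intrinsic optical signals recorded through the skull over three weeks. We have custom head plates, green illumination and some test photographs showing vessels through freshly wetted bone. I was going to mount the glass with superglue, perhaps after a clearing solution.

I would mount it with the UV-curing adhesive NOA61. Superglue can set before you have dealt with bubbles, and may develop drying blemishes afterward. Each blemish spoils your synchrony measurement on both sides.

1. Run a pilot first. Support comes from limited mouse work, other groups have had mixed outcomes, and vole bone may transmit less light.
2. Leave out the clearing solution. Urea with detergent looks excellent initially but usually clouds within your timescale. EDTA is unlikely to reveal extra vessels.
3. Attach the plate to clean, dry skull and give its glue ten minutes.
4. Dab NOA61 in the middle, lay down a coverslip sized to fit and feed more through the gaps.
5. Take your time removing every bubble under magnification, because this is the main benefit.
6. Protect the eyes and cure only until solid. Try two to five minutes at 310–330 nm on a spare drop first.
7. Cap the glass, then cement the surround.

Photograph the pilot at 530 nm immediately and weekly, proceeding only if vessels stay visible bilaterally.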